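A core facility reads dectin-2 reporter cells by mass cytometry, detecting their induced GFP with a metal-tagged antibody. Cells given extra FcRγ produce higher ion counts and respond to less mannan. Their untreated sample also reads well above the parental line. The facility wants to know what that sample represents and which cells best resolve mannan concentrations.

Below saturation, counts roughly equal background + gain × (added ligand + culture glycans). FcRγ raises gain, so elevated untreated counts likely reflect self-recognition. Evidence is limited, so test this. Blocking binding should remove the glycan term once old GFP clears. Therefore, 48 hours in 25 mM mannose, followed by mock stimulation, should lower counts while sparing unrelated signaling, and galactose should not.

Gain also varies between cells, so stronger signals and lower EC50 can accompany greater overlap. Choose cells by capacity, the dose–count mutual information maximized over dose probabilities.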